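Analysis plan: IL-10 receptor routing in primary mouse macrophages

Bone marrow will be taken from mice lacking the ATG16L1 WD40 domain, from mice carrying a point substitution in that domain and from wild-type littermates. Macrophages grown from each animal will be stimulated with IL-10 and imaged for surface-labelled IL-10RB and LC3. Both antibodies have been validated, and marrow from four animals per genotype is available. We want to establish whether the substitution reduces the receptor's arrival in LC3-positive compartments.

The primary comparison will use cells pretreated with bafilomycin A1. A fixed image records roughly the arrival rate multiplied by the residence time, and IL-10RB probably stays with LC3 so briefly that cytokine alone would leave all genotypes near background. Slowing trafficking and degradation lets the overlap build up. Bafilomycin does abolish some WD40-dependent events, including LC3-associated phagocytosis, but needing that domain does not by itself make a readout sensitive to the drug.

1. We will pilot the procedure on wild-type and deletion cells and choose the shortest exposure that clearly separates them. The supporting evidence is limited to engineered cells with ectopic LC3B, so its transfer to primary macrophages must be checked. If endogenous LC3 is too faint, we will express LC3B at matched levels.
2. Every genotype will receive 75–100 nM bafilomycin in complete medium, initially for one to two hours.
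3. Surface receptor will then be labelled on ice, with the drug present.
4. Warm medium containing bafilomycin and 50 ng/ml IL-10 will be added, with 30 minutes as the first endpoint. Parallel wells will receive the drug without cytokine.
5. Cells will be fixed in 100% methanol at −20°C for five minutes and stained for LC3.
6. The outcome per cell will be LC3-positive receptor vesicles divided by all receptor vesicles, averaged for each mouse. Vesicle totals will be reported separately because WD40 loss can lower them even under the drug.
7. Because bafilomycin also accumulates ordinary autophagosomes, we will estimate coincidental overlap by shifting one channel.
8. The substitution will be scored as (substitution − deletion)/(wild-type − deletion), provided that the controls separate.

Conclusions will concern delivery to LC3-positive compartments. This design cannot show that LC3 is lipidated on the receptor's own membrane.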